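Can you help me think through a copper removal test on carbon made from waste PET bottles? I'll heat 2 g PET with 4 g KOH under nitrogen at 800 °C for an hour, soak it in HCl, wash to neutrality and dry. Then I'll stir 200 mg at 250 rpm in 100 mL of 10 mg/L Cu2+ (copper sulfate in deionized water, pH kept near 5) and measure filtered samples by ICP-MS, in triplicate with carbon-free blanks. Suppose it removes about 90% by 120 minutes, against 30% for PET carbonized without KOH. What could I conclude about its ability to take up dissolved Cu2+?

I'm relying on a depletion test that suits ordinary activated carbons because they are insoluble, filterable and do not precipitate the metal. Washed PET carbon should share those properties. My main suspicion would be leftover alkali precipitating copper, but 10 mg/L is only 0.16 mM, which needs a pH of roughly 6 or above. Acid washing and holding the pH near 5 make that unlikely to explain 90% removal. The blanks cover losses to vessels and filters, and any copper-bearing fines passing the filter would only understate uptake.

The mass balance also looks reasonable. Each flask holds 1 mg of copper, so 90% removal means 4.5 mg/g, a modest loading for activated carbon, against 1.5 mg/g without KOH. PET chars in low yield, though, so I would expect to pool several batches to get the 600 mg needed for triplicates.

I would conclude that this carbon does take up dissolved Cu2+, and that the KOH preparation removes about three times as much in 120 minutes under these conditions. The 4.5 mg/g is uptake at this dose, with only 5 mg/g available, so finding its maximum capacity would require an isotherm at higher concentrations.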